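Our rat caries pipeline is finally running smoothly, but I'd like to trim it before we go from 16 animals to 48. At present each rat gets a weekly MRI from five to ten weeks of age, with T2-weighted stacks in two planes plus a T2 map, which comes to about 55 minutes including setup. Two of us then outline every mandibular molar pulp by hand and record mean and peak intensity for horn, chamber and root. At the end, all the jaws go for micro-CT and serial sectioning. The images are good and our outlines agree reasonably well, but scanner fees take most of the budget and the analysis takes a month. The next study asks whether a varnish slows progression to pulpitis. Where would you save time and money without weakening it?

I'd make the biggest cut in scanning, going from six sessions to three and shortening each. Your current protocol would take 264 scanner hours for 48 rats, whereas three 30 minute sessions would take 72.

1. Scan at baseline, around the week when pulp changes usually emerge, and at ten weeks. Let your first 16 rats determine the middle visit. If time to onset is the primary outcome, keep a fourth scan in that window, since wide gaps could hide a modest delay.

2. Keep one T2-weighted plane, whichever you rely on for outlining. Drop the T2 map unless it tracks histology better than the weighted images, in which case keep the map and a quick localizer instead. Preparing the next rat on a second cradle saves more paid time.

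3. Replace the six intensity readings with one coronal outline and a grade: bright horn only, wider bright spread, or a dark zone at an exposure. Judge spread against sound teeth of the same age, normalizing intensity to muscle. Sound and mildly inflamed horns both look bright, and progression widens that area with little change in peak. The worst inflammation turns dark, so a falling mean could pass for a varnish benefit. Skip roots, which suffer most from partial volume. Limit this to first and second molars, since third molars erupt later and have less exposure.

4. Have one blinded reader outline everything, with the second repeating a random 15 to 20% to document agreement. Reuse each baseline outline as a starting point for later visits.

5. Keep endpoint histology for every rat, because the MRI grade is unvalidated and can miss early pulpitis. Section one preassigned hemimandible, staining three to five levels through the deepest lesion. Run micro-CT on that side first to measure lesion depth and guide the cuts, and store the other side.

Before committing, reanalyze your existing data using only the visits and measurements you plan to keep. If sound teeth grade as normal and agreement with histology holds, the cuts are reasonable. Otherwise, restore whichever element recovers the information.

I wouldn't reduce animal numbers, the vehicle control or randomization within litters. Teeth from one mouth are correlated, so extra rats buy more power than extra measurements per rat.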